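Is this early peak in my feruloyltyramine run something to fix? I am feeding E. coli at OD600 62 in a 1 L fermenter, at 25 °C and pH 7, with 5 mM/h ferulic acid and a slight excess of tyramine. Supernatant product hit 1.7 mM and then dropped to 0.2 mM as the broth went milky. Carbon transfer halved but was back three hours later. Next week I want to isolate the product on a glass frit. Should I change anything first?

Keep running it unseeded and let that peak happen. It is supersaturation followed by spontaneous precipitation, and your temporary respiration drop is expected.

The tempting fix is to add crystals or old precipitate when the feed starts. That flattens the peak and may help respiration recover, but the initial drop still comes, the titer is no better, and the broth can plug your frit. Growth spread over many small particles is one possible explanation, though it is unconfirmed.

Stay at your present feed rate. Harvest when, late in the run, carbon transfer stays down and substrate builds up. Pull the broth through a 16–40 µm frit that day, since several days in the fridge will make it much harder to filter. Rinse the cake once or twice with 30–50 mL of 2% HCl, dry it, and check both filtrate loss and purity by weight.

Support for this is only qualitative, and smaller or later seed doses remain untested. Try them only if plain runs fail, comparing drainage time and recovery with an unseeded control.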